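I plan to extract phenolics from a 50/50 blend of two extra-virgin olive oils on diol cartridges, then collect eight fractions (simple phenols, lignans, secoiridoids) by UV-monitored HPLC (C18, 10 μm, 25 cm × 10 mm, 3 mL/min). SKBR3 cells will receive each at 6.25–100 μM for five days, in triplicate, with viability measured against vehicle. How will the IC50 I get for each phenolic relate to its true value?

An IC50 belongs to one compound only if that compound accounts for the fraction's activity and its concentration is known. Hydroxytyrosol and tyrosol elute early and separate well on C18. The later region is crowded: pinoresinol and 1-acetoxypinoresinol run close to each other and to oleocanthal, while the secoiridoid aglycones form interconverting isomers with broad or multiple peaks. A loaded 10 μm semipreparative column is unlikely to resolve all of these, and a single UV peak can conceal the overlap.

This matters because their potencies can differ greatly. If an inactive lignan contained 20% of a secoiridoid with an IC50 of 10 μM, it would appear to have an IC50 near 50 μM, well within your range. Triplicates would simply reproduce that error.

Expect reasonably accurate values for the simple phenols, but in mixed fractions weak compounds will look too potent and potent ones somewhat too weak. Report the lignan and secoiridoid results as IC50s of fractions until LC-MS or NMR establishes purity, or authentic standards reproduce them.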